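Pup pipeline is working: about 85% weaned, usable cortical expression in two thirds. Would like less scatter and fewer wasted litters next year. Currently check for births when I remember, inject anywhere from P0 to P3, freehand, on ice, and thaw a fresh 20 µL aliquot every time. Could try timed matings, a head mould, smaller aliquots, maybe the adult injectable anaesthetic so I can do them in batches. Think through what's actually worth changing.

The change most worth making is to fix the injection age at P0 to P1. Spread and the cell types transduced shift over the first few days, so my P0 to P3 window is probably the biggest source of scatter. I'll check for births every morning and late afternoon around the due date, then inject within 24 hours, once milk spots are visible.

Timed matings are worth it mainly to make those checks manageable. I'll pair for one or two nights, check plugs, weigh at about day 12 to confirm pregnancy and expect births around day 19. Setting up two or three females together also gives me a possible foster dam.

I'll keep the ice and drop the injectable idea. Weaning 85% is respectable, and if our adult cocktail is medetomidine, midazolam and fentanyl, it can kill pups under about 48 hours old even after they wake normally. Using it would mean waiting until 48 to 72 hours and giving up the early spread. For throughput, I can cool one pup while the previous one rewarms, keeping each cold for under about 15 minutes. If I ever need longer, isoflurane is the alternative to discuss with the vet.

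Targeting comes next, since misses probably explain much of the third with poor expression. I'll add a depth stop at about 2 mm and 0.05% Fast Green, and fix the volume and rate. Assuming I'm aiming for the ventricles, the dye shows straight away whether each side filled. A head mould only earns its place if I still miss more than about one in ten, or someone else starts injecting.

Smaller aliquots would save virus but do little for scatter, since I already thaw fresh. At 1 µL per side, 20 µL is about right for a litter anyway. I'll size the next lot to actual use in low-binding tubes and leave existing aliquots frozen.

For the next four or five litters, I'll log age, lot, dye fill and expression. If well-filled P0 to P1 pups still vary, I'll look at titre and backflow before buying anything.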